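Inflating an isolated mouse colon for about 100 seconds makes its sensory nerves fire, and blocking the peptide substance P changes nothing detectable. During longer, stronger inflation, blockers do reduce firing, probably because enough peptide is finally released. A stimulus can thus provoke a response while leaving part of the tissue's repertoire unused.

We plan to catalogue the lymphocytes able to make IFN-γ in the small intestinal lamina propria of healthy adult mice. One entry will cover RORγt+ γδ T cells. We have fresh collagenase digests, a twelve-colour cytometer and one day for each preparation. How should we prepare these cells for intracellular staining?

A single test will stand for everything the cells can do, and whatever it fails to call upon will seem absent.

| Colon | T cells |
|---|---|
| Brief inflation | Default PMA/ionomycin |
| Peptide contribution overlooked | Population wrongly listed as IFN-γ negative |
| Prolonged, stronger inflation | Cytokine priming |

The last match is loose, since these cells need an additional kind of signal, and its identity is known only by experiment. IL-23 uncovers more producers than the classic inducer IL-12, chiefly cells making both IL-17 and IFN-γ.

Give 40 ng/mL IL-23 for 3 hours without a transport inhibitor. Then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin for 3.5 hours. Stain both cytokines, and record single and double producers alongside the stimulus used.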